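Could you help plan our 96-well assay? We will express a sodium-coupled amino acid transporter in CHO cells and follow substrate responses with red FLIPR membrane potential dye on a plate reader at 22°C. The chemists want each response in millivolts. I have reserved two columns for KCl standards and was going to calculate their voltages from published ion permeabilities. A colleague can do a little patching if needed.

The customary calculation is Goldman-Hodgkin-Katz, but another lab's permeabilities can give your standards the wrong voltage span. In certain HEK cultures it makes responses a third to a half too small. A Nernst fit above 10 mM K⁺ works well there, probably because potassium controls the potential in that range. CHO cells, however, can depolarise by half the Nernst prediction or less, so test the fit first.

Use 4 mM K⁺ as baseline and standards of 15, 30, 60 and 120 mM, exchanging Na⁺ for K⁺ at fixed dye and quencher concentrations. From background-corrected plateau-to-baseline ratios, F/F0, fit ln(F/F0) = a + |z| ln(K/4) to those four standards. Responses then convert as ΔV = (25.4 mV/|z|) × ln(F/F0).

In single-cell imaging with blue dye, the apparent charge |z| is about 0.7. Values reaching 1 hint at underestimated responses, and values well short of 0.6 raise the possibility of at least twofold overestimates. Your reader and red dye need not share that benchmark. Have your colleague record voltages in the same standards, and set the scale from those before sending the chemists millivolts.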